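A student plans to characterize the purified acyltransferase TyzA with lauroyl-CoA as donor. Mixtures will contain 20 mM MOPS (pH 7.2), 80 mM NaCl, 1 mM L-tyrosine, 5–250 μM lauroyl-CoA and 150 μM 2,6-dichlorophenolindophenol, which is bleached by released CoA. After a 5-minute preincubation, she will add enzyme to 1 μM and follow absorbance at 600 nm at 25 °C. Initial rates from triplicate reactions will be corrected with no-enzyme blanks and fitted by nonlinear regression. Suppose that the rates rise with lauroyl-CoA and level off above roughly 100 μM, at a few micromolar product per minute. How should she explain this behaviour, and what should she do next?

I start from what Michaelis–Menten analysis was built on, which is a freely dissolved substrate in excess over enzyme. Lauroyl-CoA is amphiphilic, so I wonder whether the plateau could mark micelle formation capping the monomer concentration. That would need a critical micelle concentration near 100 μM. It would be a real worry for palmitoyl-CoA, but four fewer carbons raise the threshold to roughly the millimolar range, so her substrate should be essentially monomeric. It is also in at least fivefold excess over enzyme.

The dye method in turn assumes that released thiol is reported promptly and that dye remains plentiful. At a few micromolar per minute, she uses little of the 150 μM during an initial rate. A sluggish reaction with CoA would mainly produce a lag, since bleaching speeds up as CoA accumulates, and would not readily impose a fixed ceiling. The starting absorbance is roughly 3 in a 1 cm cell, so she needs a short path, but that is the same at every substrate concentration.

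I would therefore explain the curve as ordinary saturation of TyzA with lauroyl-CoA. She should fit it for an apparent Km, probably a few tens of micromolar, and an apparent kcat of a few per minute, calibrating the dye with CoA. A quick check that the plateau doubles with twice the enzyme, together with a reaction lacking tyrosine and LC–MS of the product, would confirm acyl transfer. She should then vary tyrosine at saturating lauroyl-CoA and compare other donors and amino acids by kcat/Km.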